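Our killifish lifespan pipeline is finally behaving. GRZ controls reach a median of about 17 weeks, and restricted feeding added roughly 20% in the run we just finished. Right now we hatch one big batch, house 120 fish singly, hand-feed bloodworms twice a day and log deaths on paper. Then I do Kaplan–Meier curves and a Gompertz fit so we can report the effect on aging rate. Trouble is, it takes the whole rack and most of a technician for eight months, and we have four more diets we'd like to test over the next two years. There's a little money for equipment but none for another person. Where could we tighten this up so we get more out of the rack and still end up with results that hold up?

I'd screen all four diets against a shared control and save the Gompertz fit for the winner, since 60 fish per arm can detect a 20% lifespan gain but estimates slope poorly.

1. Run five arms of 24 fish in each of two independent hatches, randomized by sex and rack position. That gives 48 per arm, roughly enough for a 20% effect, though check against your own variance.
2. Spend the money on programmable feeders, since feeding is probably your biggest labor cost. They generally need dry food, so pilot pellets on spare fish first and calibrate portions by weight. If the diets require bloodworms, use preweighed frozen portions.
3. End screening runs at a prespecified age, around 26 weeks, censoring survivors. Compare restricted mean survival, adjusting for hatch and sex, and have the next hatch ready from stored embryos.
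4. Replace paper with tank barcodes and a phone form, keeping daily checks.
5. Use the remaining time for a full lifespan confirmation at 60 versus 60. Lead with survival curves and the hazard ratio, and add monthly swimming videos as evidence of functional aging. Report Gompertz slope and baseline together, with intervals, as describing that hatch. They trade off in the fit, so even a significant slope change may not repeat. Claiming slower aging, including for restricted feeding, takes a similar slope change in an independent hatch.

Keep single housing, because sharing tanks blurs intake and makes the tank your replicate. If the feeders can't manage five regimens at once, test two diets plus a control per run, at 40 fish each.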